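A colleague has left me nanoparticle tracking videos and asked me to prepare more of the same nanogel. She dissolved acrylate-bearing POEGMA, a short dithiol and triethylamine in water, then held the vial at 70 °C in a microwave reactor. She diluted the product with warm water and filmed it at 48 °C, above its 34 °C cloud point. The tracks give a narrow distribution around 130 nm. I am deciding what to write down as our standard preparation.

Such tracks arise whenever warm chains aggregate, whether or not they are crosslinked. Collapse from water probably leaves the reagents outside, so her particles may dissolve when cooled. I will combine polymer at 0.5 mg/mL, dithiol at one thiol per acrylate, and catalytic amine in THF. I will promptly drip that into three volumes of stirred 70 °C water and hold it for two hours, vented in a hood. Evidence across polymers is thin, so I will check both preparations cold by light scattering, looking for swollen survivors.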